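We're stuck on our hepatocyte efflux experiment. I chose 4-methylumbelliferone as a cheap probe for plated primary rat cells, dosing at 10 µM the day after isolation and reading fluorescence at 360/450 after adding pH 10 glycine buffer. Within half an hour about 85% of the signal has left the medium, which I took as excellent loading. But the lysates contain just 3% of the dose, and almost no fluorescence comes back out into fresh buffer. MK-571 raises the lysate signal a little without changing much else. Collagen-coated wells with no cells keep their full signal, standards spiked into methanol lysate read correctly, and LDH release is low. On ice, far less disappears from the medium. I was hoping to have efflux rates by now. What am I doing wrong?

Your hepatocytes are almost certainly converting 4-MU to its glucuronide and sulfate, which barely fluoresce at 360/450. Much of the missing dose has probably already been exported. Ice slows uptake and conjugation, and MK-571 can inhibit conjugation as well as MRPs.

- Treat saved medium and lysate (methanol evaporated) with beta-glucuronidase plus sulfatase at pH 5 and 37 °C for two hours, then add glycine buffer. Restored fluorescence confirms it.
- Include enzyme blanks and both conjugate standards, and avoid phosphate, which inhibits sulfatase. If hydrolysis stays incomplete, go overnight or use LC-MS.
- For rates, load for about five minutes, rinse cold, and sample warm buffer at 2, 5, 10 and 20 minutes. Divide initial conjugate release rates by starting cellular conjugate content, so reduced formation isn't mistaken for inhibited export.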